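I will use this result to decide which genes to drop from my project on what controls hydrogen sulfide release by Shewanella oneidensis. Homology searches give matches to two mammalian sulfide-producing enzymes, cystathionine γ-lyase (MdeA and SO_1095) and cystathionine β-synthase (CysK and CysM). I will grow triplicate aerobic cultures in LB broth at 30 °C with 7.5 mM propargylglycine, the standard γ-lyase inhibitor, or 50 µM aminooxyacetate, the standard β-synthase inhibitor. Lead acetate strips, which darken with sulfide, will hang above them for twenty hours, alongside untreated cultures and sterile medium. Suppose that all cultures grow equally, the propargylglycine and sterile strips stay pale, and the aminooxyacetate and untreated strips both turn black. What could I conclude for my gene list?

Equal growth makes it unlikely that propargylglycine kept the strips pale simply by leaving fewer cells, and the pale sterile strips exclude the broth as an independent source. The treatment would therefore have reduced sulfide release. The harder question is which proteins it acted on.

Propargylglycine attacks pyridoxal phosphate enzymes, and its targets include methionine γ-lyase, cystathionine γ-synthase and some transaminases. At 7.5 mM for twenty hours, even slow side reactions can accumulate because the inactivation is irreversible. It could thus also suppress routes such as cysteine transamination followed by sulfurtransferase action. Growth would not reveal this, since LB supplies amino acids that mask biosynthetic defects. The pale strip fits a role for MdeA or SO_1095, but neither establishes it nor separates them.

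The aminooxyacetate result is weaker still. This compound reacts with the same cofactor and inhibits mammalian γ-lyase at least as well as β-synthase. If the bacterial γ-lyases make the sulfide and are similarly sensitive, an effective dose should have lightened these strips too. Black strips therefore raise doubt that the treatment worked at all. It is supplied at 150-fold lower concentration, must enter the cells, and forms oximes with pyruvate and other carbonyl compounds, which a dense culture could produce well in excess of 50 µM.

Even successful inhibition could be hidden. A strip accumulates lead sulfide and cannot get darker than black. If untreated cultures release ten times the amount needed to blacken it, a 90% reduction would look like no effect. CysK and CysM also normally consume sulfide to make cysteine, so they could influence release without producing it.

No gene should be dropped on this result. It would support only a propargylglycine-sensitive contribution to sulfide release, and there is a substantial risk of wrongly discarding CysK and CysM. MdeA and SO_1095 are reasonable to test first, but exclusions should rest on single and combined deletions, with sulfide measured quantitatively within the assay's linear range.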